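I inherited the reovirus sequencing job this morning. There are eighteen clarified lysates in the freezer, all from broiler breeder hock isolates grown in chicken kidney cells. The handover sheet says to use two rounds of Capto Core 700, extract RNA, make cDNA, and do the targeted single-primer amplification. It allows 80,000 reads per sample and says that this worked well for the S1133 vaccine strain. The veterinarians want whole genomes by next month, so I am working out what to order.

The only strain behind that allowance is culture-adapted, which can conceal heavy host carryover. My field isolates would probably come out 1–5% viral, since neither resin nor amplification excludes enough chicken RNA. So I'll order DNA probes for chicken 18S, 28S and mitochondrial RNAs. Between extraction and cDNA synthesis, I'll hybridize them, digest with RNase H, remove them with DNase I, and clean up on beads. That usually gets past 50% viral. The evidence is thin, though, so I'll budget for 10% and map a pilot to host and virus before pooling.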